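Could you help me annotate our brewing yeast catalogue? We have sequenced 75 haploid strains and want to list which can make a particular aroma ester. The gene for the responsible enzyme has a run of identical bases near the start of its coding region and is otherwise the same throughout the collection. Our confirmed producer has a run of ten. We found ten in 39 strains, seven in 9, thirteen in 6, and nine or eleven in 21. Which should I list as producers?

Only the 39 strains matching your confirmed producer should be listed as predicted producers. Subtract ten from each remaining length. Differences that are not divisible by three shift the frame early, making 21 strains predicted nonproducers.

The other 15 differ by exactly one codon. Annotation software will probably show their genes as intact, but their enzymes are one residue shorter or longer than the version you trust, and a full-length protein with that change can be inactive. Label them "in frame, function unresolved", leaving the field empty if the catalogue accepts only yes or no. The predicted producer share lies between 39/75 and 54/75, or 52% to 72%.

Seven and thirteen each need their own test, because this caution rests on a single bacterial enzyme and its generality is unknown. Ferment several independent strains of each length beside ten-base and frameshifted controls, make sure the precursors are available, and measure the ester. Resequence the run from those fermentations. Consistent production earns a length a yes, and consistent absence earns it a no. Mixed results should send you to other pathway genes.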